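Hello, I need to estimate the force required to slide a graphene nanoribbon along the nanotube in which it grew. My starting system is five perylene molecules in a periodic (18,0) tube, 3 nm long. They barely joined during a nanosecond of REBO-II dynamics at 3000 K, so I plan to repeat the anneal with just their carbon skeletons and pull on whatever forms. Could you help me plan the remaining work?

Secure a ribbon before pulling, because bare skeletons tend to become cages or inner tubes, which contact the wall differently. Keep all the hydrogen and loosen its bond to about 3.8 eV by taking the C–H attractive exponent from 1.4344 to 1.54 Å⁻¹. The margin is small, so anneal at every 0.01 from 1.50 to 1.57. Go higher if hydrogen still prevents joining, and lower if stripped edges curl. Use only nearly planar products with abundant hexagons and around 30 bound hydrogens on your 100 carbons for the sliding calculation.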